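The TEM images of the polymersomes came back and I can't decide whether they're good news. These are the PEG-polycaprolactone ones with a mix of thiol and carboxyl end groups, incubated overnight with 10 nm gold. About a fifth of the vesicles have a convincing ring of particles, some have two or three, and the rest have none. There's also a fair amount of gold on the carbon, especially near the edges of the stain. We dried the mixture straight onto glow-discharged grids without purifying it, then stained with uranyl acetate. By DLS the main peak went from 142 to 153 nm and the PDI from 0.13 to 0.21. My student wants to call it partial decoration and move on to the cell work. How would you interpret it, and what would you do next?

I'd call it inconclusive and hold the cell work. Drying an unpurified mixture can deposit free gold around vesicles, and the gold at the stain edges suggests that happened. The DLS shift could reflect binding, slight aggregation or free gold skewing the fit.

1. Separate the free gold on Sepharose CL-2B or a sucrose gradient, running gold alone for comparison. Red colour travelling with the vesicles is your quickest evidence of binding.
2. Treat thiol-free or N-ethylmaleimide-blocked polymersomes identically, to see whether attachment depends on thiols.
3. Repeat the TEM on both purified samples, counting gold on at least 100 vesicles each. Include unstained grids, or use cryo-TEM to avoid drying altogether.

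If the rings survive purification and are absent from the control, your student is right, though such uneven coverage would still make cell results hard to interpret. Check that the two polymers were fully mixed in solvent before assembly.

If little gold remains, run Ellman's assay, since PEG thiols oxidise readily. If it reads low, reduce with about 1 mM TCEP, desalt, and add gold immediately. If thiols are plentiful, make sure the gold is citrate-capped, as stronger coatings hinder binding. Citrate gold is negative, though, so your carboxylates may repel it before it reaches the thiols, especially in low salt. Measure the vesicles' zeta potential in the coupling buffer. If it's near neutral, try more gold. If it's strongly negative, try swapping carboxyl ends for amines until it turns positive, keeping the thiol-free control because charge alone can hold gold.

Move on to cells once two purified batches give similar coverage and stay stable in medium.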